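What else does your marker label? The OX40-Cre mouse is meant to delete genes in activated and regulatory T cells. It also deletes them in healthy epidermis, so disease that begins in skin cells can be blamed on the immune system.

Likewise, O4 staining usually identifies the myelin-forming oligodendrocyte lineage. When rat fat stromal cells are reprogrammed, the factor Sox10 alone induces O4 without full conversion, inflating the apparent success. Both labels lose their exclusivity in new surroundings.

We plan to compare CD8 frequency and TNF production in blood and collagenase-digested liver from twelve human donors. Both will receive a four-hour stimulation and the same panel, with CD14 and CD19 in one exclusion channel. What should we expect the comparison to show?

One marker again decides identity in a setting where other cells may share it.

| Label | Intended cells | Also caught |
|---|---|---|
| OX40-Cre | T cells | Epidermis |
| O4 | Oligodendrocyte lineage | Partly converted cells |
| CD14 | Monocytes | Some liver CD8 T cells |

Because this label excludes, expect liver values to err low while blood changes little. Roughly 8% of liver CD8 cells, and nearly half in some donors, can carry CD14, apparently acquired from myeloid neighbours. They are particularly strong cytokine producers.

Give CD14 a separate channel, gate single CD3-positive, CD8-positive lymphocytes first, and report the total alongside both subsets. Findings vary between labs, so measure each donor's CD14-positive fraction in a fresh, unstimulated aliquot.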